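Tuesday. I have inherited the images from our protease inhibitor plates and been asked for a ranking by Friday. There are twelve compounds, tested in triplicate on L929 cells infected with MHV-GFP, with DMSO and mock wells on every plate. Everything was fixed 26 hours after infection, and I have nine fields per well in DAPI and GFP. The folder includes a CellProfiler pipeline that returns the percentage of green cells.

A quick ranking would count some of the most heavily infected cells as healthy. By 26 hours, fused cells may be dying and losing GFP without detaching. I expect this most in DMSO wells, which would shrink the apparent inhibition.

So I need to find syncytia without using green. I will merge neighbouring DAPI nuclei with SplitOrMergeObjects and filter by cluster size, tuning against hand-marked syncytia and equally dense mock wells. My table will show syncytia, GFP area and total nuclei. I will trust compounds that lower the first two while preserving the third.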